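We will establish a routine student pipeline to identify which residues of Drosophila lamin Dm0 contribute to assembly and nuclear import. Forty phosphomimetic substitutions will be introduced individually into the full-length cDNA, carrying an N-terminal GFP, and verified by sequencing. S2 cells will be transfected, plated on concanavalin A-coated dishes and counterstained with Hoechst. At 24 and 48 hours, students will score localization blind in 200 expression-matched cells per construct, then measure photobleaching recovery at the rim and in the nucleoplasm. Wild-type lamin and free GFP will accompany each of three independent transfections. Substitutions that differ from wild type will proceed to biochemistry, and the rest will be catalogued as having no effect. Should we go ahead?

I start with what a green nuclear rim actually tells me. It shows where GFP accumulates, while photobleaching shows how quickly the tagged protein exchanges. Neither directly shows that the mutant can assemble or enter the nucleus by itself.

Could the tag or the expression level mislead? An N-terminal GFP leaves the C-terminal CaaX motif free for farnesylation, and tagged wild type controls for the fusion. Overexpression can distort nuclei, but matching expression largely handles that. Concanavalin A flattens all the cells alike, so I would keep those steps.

But what does that farnesylation do to my measurements? It gives every construct a lipid anchor that binds membranes independently of polymerization. A mutant that assembles poorly could therefore still form a rim, and one that is imported inefficiently could gradually be retained there. I would like photobleaching to catch such cases, but membrane attachment can also restrict movement, so slow recovery need not mean incorporation into a polymer. The two readouts could look normal for one shared reason. Neither tagged wild type nor free GFP would expose this, and the affected mutants would never reach biochemistry.

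The direct test is to take the anchor away, so that localization and mobility depend more on the protein's own import and assembly. That will weaken rim targeting even for wild type, so it needs its own reference.

I would not launch the pipeline as written. I would build wild type and all forty substitutions with both intact CaaX and a cysteine-to-serine motif, compare each with its matching wild type at 24 and 48 hours, and advance mutants that differ in either background. I would report the others as showing no detectable defect, since the cells' own lamin may still conceal some.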